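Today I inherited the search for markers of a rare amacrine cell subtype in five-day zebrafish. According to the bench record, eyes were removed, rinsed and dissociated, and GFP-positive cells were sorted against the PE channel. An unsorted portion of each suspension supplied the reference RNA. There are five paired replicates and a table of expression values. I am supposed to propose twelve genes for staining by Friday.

My first question is what went into the tube. When entire larvae of this age are dissociated, pancreatic cells can slip through a fluorescence gate. Their enzyme transcripts are so abundant and exclusive that they can head the list, leaving real markers far below. Here, though, both samples came from isolated eyes. No digestive organs were present to be sorted, so I can read the ranking in the ordinary way and start at the top.

First, I'll check sample quality and confirm that sorted and unsorted samples separate, with no failed replicate driving the difference.

Second, I'll compare each sorted sample with its own reference in a paired analysis. I'll keep genes that pass a 5% false discovery rate and rank them by fold enrichment, requiring enough expression for a probe to detect.

Third, I'll confirm that known amacrine markers are enriched and that photoreceptor genes are depleted. That is the routine check that we collected the intended population. I won't interpret a flat ratio for a widely expressed gene as absence from our cells.

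Fourth, I'll mark heat-shock and immediate-early genes, since handling can induce them. They get lower priority, although I'll look at existing expression records before dropping anything merely because it resembles a stress gene.

Fifth, I'll take the twelve highest remaining genes that are not already established markers and design probes for them.

Finally, I'll run in situ hybridization on fixed, undissociated larvae and compare each signal with GFP immunostaining in retinal sections. Some probes will probably be faint or label neighbouring neurons, so I'll keep the next few genes in reserve.

The existing samples are suitable for all of this, and Friday's proposal will be the leading twelve with their enrichment values and the staining plan.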